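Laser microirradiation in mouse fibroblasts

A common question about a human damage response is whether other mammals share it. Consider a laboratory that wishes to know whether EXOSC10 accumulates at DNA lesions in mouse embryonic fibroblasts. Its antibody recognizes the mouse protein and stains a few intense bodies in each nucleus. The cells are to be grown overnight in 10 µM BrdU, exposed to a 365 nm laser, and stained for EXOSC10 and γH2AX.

The intense bodies are nucleoli. They outshine a damage track and probably hold back much of the protein that could reach it, so direct irradiation may falsely suggest a species difference. EXOSC10 should first be dispersed into the nucleoplasm by inhibiting ribosomal RNA synthesis.

Begin with 40 nM actinomycin D for one hour. Support for this condition is qualitative and comes from HeLa cells, so titrate it in unirradiated fibroblasts and adopt the lowest dose that shifts signal from nucleoli to nucleoplasm. The treatment must remain selective for RNA polymerase I, since inhibiting polymerase II impairs the recruitment being sought. Continued ethynyl uridine incorporation in the nucleoplasm confirms that transcription there persists.

Apply the chosen dose an hour before irradiation and maintain it in the imaging medium. Fix 30 minutes after damage, then score the percentage of γH2AX tracks containing EXOSC10 in 20–30 cells per preparation, across three experiments. Because actinomycin D intercalates into DNA and stresses nucleoli, include a drug-only dish for background γH2AX and an irradiated dish without drug.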